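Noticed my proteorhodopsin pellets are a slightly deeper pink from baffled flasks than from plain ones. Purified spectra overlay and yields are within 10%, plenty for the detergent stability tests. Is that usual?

Yes, that's usual. Baffles improve aeration, which changes cell density, background pigments and how the pellet packs, and any of those can shift the shade a little. With overlaying spectra and yields within 10%, which is ordinary prep-to-prep variation, there's nothing to fix.

Go ahead with the stability tests and grow in whichever flasks are convenient. If you're using both preps, pool them before aliquoting so that every detergent gets the same starting material.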